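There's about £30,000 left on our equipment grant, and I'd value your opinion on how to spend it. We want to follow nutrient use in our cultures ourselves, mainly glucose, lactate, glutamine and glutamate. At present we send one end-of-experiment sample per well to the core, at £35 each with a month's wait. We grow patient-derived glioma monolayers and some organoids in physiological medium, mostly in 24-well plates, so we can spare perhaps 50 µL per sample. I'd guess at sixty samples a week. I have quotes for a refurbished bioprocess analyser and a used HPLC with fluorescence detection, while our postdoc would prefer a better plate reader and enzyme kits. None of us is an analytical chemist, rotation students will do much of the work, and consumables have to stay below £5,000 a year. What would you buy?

I'd buy the refurbished analyser, provided it measures all four analytes from your 50 µL. It calibrates itself, and students can learn it in an afternoon. A suitably configured YSI 2950 is the sort to look for, whereas many bioprocess models need several hundred microlitres.

At about 3,000 samples a year, you can spend roughly £1.65 each. Four commercial kits would usually exceed that, while the HPLC needs an experienced owner and separate methods for glucose and lactate.

Before paying, I'd ask for three things:

1. Get a demonstration on your fresh and spent medium, checked against the core. Aim for CVs below 3%, and watch glutamate, which may sit near the lower measuring limit.
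2. Get annual running costs in writing, including membranes and reagents that expire regardless of use.
3. Get a year's warranty and confirmation of continuing parts support.

If it fails on volume, sensitivity or cost, buy an absorbance and fluorescence plate reader and have your postdoc establish assays from bulk enzymes, which are cheap but take more bench time. If only glutamate fails, assay that separately on your existing reader.

Whichever you buy, include cell-free wells on every plate, because evaporation in 24-well plates can mask modest consumption. Glutamate rates may also need early samples, since serum-free glioblastoma monolayers can exhaust it within about three hours of feeding. This varies between cultures, so check 1-hour and 3-hour medium at the demonstration before budgeting for extra time points.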